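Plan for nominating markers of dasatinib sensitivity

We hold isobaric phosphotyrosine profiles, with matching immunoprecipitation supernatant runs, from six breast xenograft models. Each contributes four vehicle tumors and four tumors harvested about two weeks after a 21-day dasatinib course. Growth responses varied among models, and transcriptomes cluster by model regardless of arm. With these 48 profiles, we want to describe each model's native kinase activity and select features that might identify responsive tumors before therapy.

Native activity will be estimated from the 24 vehicle tumors only. Pooling arms would double the replication, and rapid drug clearance and similar transcriptomes seem to permit it. However, several weeks of dasatinib can depress phosphorylation of its targets and their substrates for another one to three weeks. Pooling could thus lower the very signals we hope to use as markers and distort the ranking of models.

1. We will confirm immediate freezing, since ischemia disturbs these sites, and attach arm, size and days since dosing to every profile.
2. The antibody and metal affinity enriched data will be scaled by supernatant channel medians. Scaling by phosphopeptides could make suppressed tumors look recovered.
3. To measure the carryover, we will compute log2(treated intensity / mean vehicle intensity) per site and model, test across models with Benjamini–Hochberg correction, and inspect each model's direction.
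4. We will run kinase enrichment on reduced phosphoproteins, anticipating Src family kinases and substrates such as delta-catenin and annexin. Accompanying losses at DDR1 and ephrin receptors would support a dasatinib effect. We will check size, protein levels and immune content, and compare an unrelated treatment if tissue is available.
5. For marker discovery, we will divide each model's vehicle mean by the mean across all vehicle tumors. Sites elevated more than 1.5-fold will enter a separate kinase enrichment for that model.
6. We will compare those enrichments with growth response, since they may follow sensitivity better than Src family phosphorylation alone. Growth curves will define responders. Suppression after treatment cannot do so, because tumors that grow through the drug can show it too.

The persistence has little published characterization and no established mechanism, so step 3 will supply our own estimate of its magnitude. Six models can only nominate markers, and any candidate will need testing in independent, untreated tumors.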